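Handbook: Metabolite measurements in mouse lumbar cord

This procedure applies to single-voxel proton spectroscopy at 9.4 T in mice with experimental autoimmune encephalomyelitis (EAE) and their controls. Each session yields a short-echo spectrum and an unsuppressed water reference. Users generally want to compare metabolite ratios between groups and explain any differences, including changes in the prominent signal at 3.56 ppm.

Lumbar grey matter is rich in glycine, whose singlet appears to dominate this signal. Relative to creatine, expect roughly four times as much as in hippocampus, with similar myo-inositol. The brain convention of reading the peak as myo-inositol, and hence gliosis, is therefore unsafe. Integration cannot separate signals about 15 Hz apart when the lines are broader than that.

1. Position the voxel reproducibly in grey matter, since tissue composition alters glycine content. Use an echo time near 14 ms and discard scans with water linewidths above about 28 Hz, because broadening worsens overlap.
2. Include both glycine and myo-inositol in a sequence-matched basis from the outset. This matters most, because unmodelled glycine can be counted as myo-inositol. Fit out to 4.2 ppm so that the 4.06 ppm resonance constrains myo-inositol.
3. Repeat the fit without glycine and examine residuals at 3.45–3.65 ppm. Treat hippocampal spectra likewise as a control, since only the cord should clearly benefit from glycine.
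4. Retain estimates with Cramér-Rao bounds up to about 15%, and list the number passing per group so that exclusions are visible. If myo-inositol mostly fails, record its change as undetermined.
5. Scan phantoms and a few mice at an echo time near 30 ms. This tests the assignment, because coupling suppresses myo-inositol while a weakened glycine signal persists.
6. Verify creatine against water, because a shifting denominator distorts every ratio.

Report an unresolved increase as probably glycine, possibly with some myo-inositol. Credit myo-inositol only when its other resonances rise too. Raised glycine indicates altered amino acid metabolism accompanying inflammation, while gliosis requires separate evidence, such as astrocyte and microglial staining.

Support comes from one model and stage without adjuvant-only controls, so keep the checks above. Do not assume glycine dominance in white matter or human cervical cord.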